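Can a preserved specimen be trusted to keep its dimensions? Nerve terminals isolated from brain clump when formaldehyde is added to the suspension, probably because it keeps linking neighbours even after quenching. The microscopist then records oversized particles and contacts that never existed.

Cell nuclei err the other way. Although already fixed, they shrink when plunged into the acid used for some DNA imaging, so their contents seem too crowded. Nobody knows why. In both cases, a product of preparation looks like a property of life.

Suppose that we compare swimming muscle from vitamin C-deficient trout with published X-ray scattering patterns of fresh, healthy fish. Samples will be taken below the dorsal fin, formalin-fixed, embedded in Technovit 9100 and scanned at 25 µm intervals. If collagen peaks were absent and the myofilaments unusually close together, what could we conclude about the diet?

Only one side of this comparison is chemically processed, and processing can reorganise soft matter. As with the terminals and nuclei, the difference might be manufactured, and the diet wrongly blamed for defective collagen and compacted muscle.

Limited bovine evidence shows that Technovit 9100 can erase collagen peaks while both muscle peaks persist at about 1.4 times their native scattering vector. The mechanism is unknown, and strength is no guide to survival. Trout may behave likewise, so no dietary conclusion follows yet. Scan both diet groups unprocessed, just before embedding and afterwards, starting the embedded muscle fits at native positions divided by 0.7. Compare collagen periods in tissue given formalin alone.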